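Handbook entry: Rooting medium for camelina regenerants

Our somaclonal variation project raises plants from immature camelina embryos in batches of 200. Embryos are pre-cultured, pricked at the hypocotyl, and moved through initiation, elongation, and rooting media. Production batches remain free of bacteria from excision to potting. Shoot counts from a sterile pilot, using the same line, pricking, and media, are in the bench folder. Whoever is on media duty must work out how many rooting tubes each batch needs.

The usual approach is to scale up the sterile pilot, which can underestimate demand when pricked camelina embryos will also receive Agrobacterium, since that combination may roughly double shoot formation. These batches are never inoculated, so ordinary scaling is right.

1. Average shoots per starting embryo across the pilot dishes, because their treatment matches production.
2. Multiply by 200 and allow one tube per shoot. Make no adjustment for inoculation, because none occurs.
3. Recount during elongation before pouring the medium, because batches vary.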